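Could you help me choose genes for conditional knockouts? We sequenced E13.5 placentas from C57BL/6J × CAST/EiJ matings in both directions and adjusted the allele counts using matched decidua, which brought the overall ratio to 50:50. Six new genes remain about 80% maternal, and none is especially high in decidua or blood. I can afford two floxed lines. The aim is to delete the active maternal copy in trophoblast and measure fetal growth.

Before ordering either line, find out whether trophoblast favors the maternal copy at all. A thin band of maternal cells touches the invading trophoblast and comes away with the placenta. Those cells make up little of your decidual reference, so their specialized genes escape adjustment even when the overall ratio looks perfect.

If they supply a fraction f of a biallelic gene's RNA, its maternal share is (1 + f)/2. Your 80% could simply mean f = 0.6, in either cross direction. A trophoblast deletion would leave that RNA untouched.

1. Run RNA in situ hybridization for all six genes on sections with decidua attached. Signal in the bordering maternal cells makes the bulk ratio uninterpretable, even if trophoblast also stains.
2. Measure allele usage in cultured trophoblast from both crosses, or transfer hybrid embryos into recipients whose transcripts you can distinguish genetically.
3. Choose knockouts only among genes whose fetal transcripts remain biased.

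Meanwhile, describe all six as maternally biased in tissue, with imprinting unresolved. Some may still prove imprinted.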